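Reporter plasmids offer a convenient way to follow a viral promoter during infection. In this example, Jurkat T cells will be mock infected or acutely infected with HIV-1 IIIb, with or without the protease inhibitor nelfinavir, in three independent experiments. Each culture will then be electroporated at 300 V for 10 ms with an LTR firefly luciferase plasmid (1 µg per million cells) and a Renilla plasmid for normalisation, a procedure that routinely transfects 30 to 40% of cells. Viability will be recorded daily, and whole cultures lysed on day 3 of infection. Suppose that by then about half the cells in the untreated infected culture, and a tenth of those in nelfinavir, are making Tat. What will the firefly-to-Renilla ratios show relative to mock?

Tat strongly stimulates elongation from the LTR, so a cell containing both Tat and reporter should make roughly 20 to 100 times the basal firefly signal. Nelfinavir blocks virion maturation and hence spread, but leaves Tat working in cells already infected. The lysate therefore averages induced and basal cells. Transfecting only 30 to 40% reduces both luciferase signals without changing their ratio, provided that those cells are representative.

If the result were misleading despite acceptable viability and Renilla counts, that assumption would be the place to look. Infected cells might survive electroporation or express plasmid less well, leaving uninfected cells to dominate the signal. Whole-culture measurements could miss this. However, for the half-infected culture to resemble one with a tenth infected, each Tat-positive cell would have to contribute about ninefold less than its neighbours, and even then induction would remain visible. Such severe loss would probably show in viability or raw Renilla. A twofold bias is plausible, but would only lower the effective fraction from a half to a third.

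Normalisation could also hide an effect of infection on the Renilla promoter. A change of roughly twofold is credible and would distort the exact fold induction. Erasing the response would require Renilla to rise as much as firefly, which is unlikely for a promoter lacking TAR and would be conspicuous in the raw counts.

The ratios should therefore be highest in untreated infection, intermediate with nelfinavir and lowest in mock, with drug-treated mock near baseline. Rough estimates are 10 to 50 times mock without drug and 3 to 11 times mock with it, somewhat less if many cells began making Tat only shortly before lysis. The excess over mock should differ about fivefold, reflecting fewer Tat-producing cells under nelfinavir rather than direct inhibition of the LTR.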